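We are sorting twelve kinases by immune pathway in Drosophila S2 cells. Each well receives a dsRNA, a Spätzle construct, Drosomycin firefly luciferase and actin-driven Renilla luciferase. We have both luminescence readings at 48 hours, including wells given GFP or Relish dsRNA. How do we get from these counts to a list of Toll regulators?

A quick analysis would assign kinases that resemble Relish to Imd, and could discard real Toll regulators. To see why, follow the signal.

Firefly counts reflect promoter activity multiplied by the amount of transfected cells. Renilla tracks that amount, so R = firefly/Renilla estimates promoter activity. Relative to full induction, percent activity = 100 × R(knockdown)/R(induced GFP). Uninduced GFP wells mark complete loss.

This value falls whenever anything needed between Spätzle and the promoter is removed. Here that includes MyD88, Dorsal and also Relish, although PGRP-LC, Imd, Tab2 and Kenny are dispensable. Since both pathways' reporters need Relish, its knockdown cannot distinguish them. Only components further upstream can.

It follows that MyD88 dsRNA should be the blocking control and Imd or Kenny dsRNA the specificity control. Verify that the latter suppresses an Attacin A reporter after four hours with heat-killed E. coli. If these controls behave, kinases needed for the Spätzle response are Toll candidates.

Laboratories differ on the Relish requirement, so measure these knockdowns in your own stock first.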